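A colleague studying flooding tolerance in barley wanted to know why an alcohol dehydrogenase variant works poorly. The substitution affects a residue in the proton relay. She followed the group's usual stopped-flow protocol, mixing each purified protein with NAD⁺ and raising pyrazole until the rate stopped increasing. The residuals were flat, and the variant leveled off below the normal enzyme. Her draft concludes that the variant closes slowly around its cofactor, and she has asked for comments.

The data show that something is slow, but they do not identify it. Bound pyrazole must give up a proton and form an adduct to finish trapping the closed enzyme. Its concentration has no influence on that first-order process, whereas a relay defect may slow it greatly. Closure could be underestimated by tenfold or more with equally flat residuals.

The essential revision is to include traps that work differently. Trifluoroethanol loses a proton without forming an adduct, and caprate has no proton to lose at the assay pH. True closure constants should be common to all three. I recommend the following work.

1. Confirm that the new ligands bind the barley proteins and that tryptophan fluorescence responds to closure (295 nm excitation, 320–340 nm emission). The approach has had little testing across enzymes.

2. Push each protein, at roughly 2 µM sites, against premixed cofactor and trap, varying both. Pilot ranges of 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol may need adjusting.

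3. Describe the dependence on NAD⁺ (A) and trap (L) with k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Remove an unconstrained K_ia term, and reduce to a hyperbola where trap concentration is irrelevant.

4. Set the variant's k_lim and k_lim/K_A beside the normal enzyme's for every trap. If the defect largely vanishes without pyrazole, the conclusion must change. If all traps agree, her protocol stands.

5. Monitor 10 µM phenol red at 559 nm in almost unbuffered sodium sulfate under nitrogen. Proton release that keeps pace with a pyrazole-specific slow phase, with both accelerating as pH rises, would implicate ternary-complex deprotonation.

6. Derive closing and reopening by fitting the numerically integrated pathway to all of the fastest trap's traces, with a fluorescence coefficient per enzyme species. Verify the implied dissociation constants against steady-state measurements, and abandon any model in which closure changes markedly with the trap.

The revised draft should state that the constants depend on a model in which traps bind after closure, and that even the best trap may partly restrict the rate.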